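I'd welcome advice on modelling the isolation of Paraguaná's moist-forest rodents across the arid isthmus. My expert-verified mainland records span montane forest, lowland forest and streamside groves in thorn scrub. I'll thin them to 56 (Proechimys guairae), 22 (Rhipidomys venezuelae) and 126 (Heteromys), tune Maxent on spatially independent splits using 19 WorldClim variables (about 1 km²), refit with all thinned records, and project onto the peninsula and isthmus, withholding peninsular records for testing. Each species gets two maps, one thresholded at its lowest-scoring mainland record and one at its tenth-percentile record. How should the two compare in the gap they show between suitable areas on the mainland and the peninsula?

Both maps come from the same suitability surface, so the tenth-percentile map must lie within the minimum-presence map. Its gap can only be equal or wider. Whether either shows a gap depends on the climates assigned to the records.

The streamside groves are the difficulty. They are moist because of local water, which interpolated climate at 1 km cannot see. A correctly identified, accurately located grove record therefore tells Maxent that the species occupies thorn-scrub climate, much like that of the isthmus. One such record can lower the minimum threshold enough to erase the barrier.

The stricter threshold excludes only about five or six Proechimys records, two Rhipidomys records and twelve or thirteen Heteromys records. Grove records could readily exceed those numbers, particularly as thinning favours isolated sites. Even those falling below the threshold have already shaped the fitted responses. Spatial tuning will not expose this, and withheld peninsular presences cannot penalise a falsely suitable isthmus.

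For species with grove records, the minimum-presence map will probably show little or no gap, and the tenth-percentile map may still bridge the isthmus or understate the barrier. Agreement between them would not demonstrate connectivity. A species recorded only in extensive moist forest should show a gap under both. The remedy is to classify records using field notes and habitat descriptions, starting with the lowest scorers, then retune and refit without those from moist patches in arid cells. Compare both thresholds across the two fits, and assess possible riparian corridors separately with fine-scale vegetation data.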